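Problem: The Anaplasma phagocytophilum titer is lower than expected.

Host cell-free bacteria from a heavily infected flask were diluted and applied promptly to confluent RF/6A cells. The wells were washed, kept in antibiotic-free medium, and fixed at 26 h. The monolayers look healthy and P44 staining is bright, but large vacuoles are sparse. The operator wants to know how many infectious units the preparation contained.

Likely cause: Vacuoles began emptying at about 18 h. Primary vacuoles disappear and small secondary ones form, leaving counts roughly fourfold low overall.

Remedy: Repeat with fresh inoculum, since no fixed multiplier repairs the count. At 16 h, add chloramphenicol to 105 µM (34 µg/ml) in every well to stop the bacterial protein synthesis that release requires. Leave it in until fixation at 24 to 26 h.

Check: Vacuoles should be full and perinuclear. Clusters of single-bacterium vacuoles suggest late or failed arrest, and other strains may need different timing.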